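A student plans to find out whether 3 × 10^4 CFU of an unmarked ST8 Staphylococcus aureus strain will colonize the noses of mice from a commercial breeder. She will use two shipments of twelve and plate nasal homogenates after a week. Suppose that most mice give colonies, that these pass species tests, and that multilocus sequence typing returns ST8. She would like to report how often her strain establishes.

**1. Would those results show that her strain established?**

No. Purchased mice given a low dose can yield another strain of the same sequence type while the inoculum is undetectable. The likely explanation is a resident that keeps the newcomer out. Multilocus typing reads just seven conserved genes and can miss the difference.

**2. What should she add?**

She should culture noses and feces from both shipments before dosing, try excluding carrier cages, and keep separately caged sham controls from each. She should then compare spa sequences from verified stock, the inoculum, baseline and control isolates, and 14 random endpoint colonies per mouse. The chance of missing a strain at frequency f among n colonies is (1 − f)^n, or roughly 5% for a 20% minority with 14 colonies.

**3. Which mice should she count?**

A shared spa type or unknown baseline must first be resolved by whole-genome comparison. She should count only mice whose colonies match her strain, with that type absent from baseline cultures and controls, and record the other dosed mice as having no confirmed colonization.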